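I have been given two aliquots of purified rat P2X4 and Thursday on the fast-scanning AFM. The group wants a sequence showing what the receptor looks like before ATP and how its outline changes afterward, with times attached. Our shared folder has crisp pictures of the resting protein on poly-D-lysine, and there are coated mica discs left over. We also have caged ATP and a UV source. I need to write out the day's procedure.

A quick run on those discs could make me report that the receptor takes minutes to move, or ignores moderate ATP, when it can respond in seconds. The grip that gives crisp pictures may also hold the subunits together, and all that positive charge may soak up ATP. I will save the discs for still images and accept some wandering.

First I will cleave fresh mica, leave it uncoated, and give it 30 minutes at room temperature under 1 M KCl, 10 mM Tris-HCl, pH 8.0. Then I will exchange into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl, 2.7 mM KCl. I want no calcium, since it could hide the later spreading of the lobes.

The protein gets about half an hour to settle, followed by a gentle rinse. I will use the first aliquot to find a dilution that leaves ten or more distinct particles in view.

Next comes 200 µM caged ATP, kept dark. I need to calibrate our lamp to know the real dose. I will start at two frames per second, collect resting frames, and flash without stopping the scan.

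To win back detail, I will find the particles afresh in each frame, align them, and average roughly ten from the same moment. Picking only pretty ones or forcing threefold symmetry could manufacture my answer, so I will inspect raw particles and plain averages. Lobes from one receptor should drift together.

I also need a flash without caged ATP and a washout showing reversal. If the protein will not stay down, or remains sluggish, I will try a supported bilayer.

I cannot claim that KCl itself is essential, because its separate benefit is untested. An untreated bare disc would let me check. My caption will describe lobe separation without claiming pore dilation.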